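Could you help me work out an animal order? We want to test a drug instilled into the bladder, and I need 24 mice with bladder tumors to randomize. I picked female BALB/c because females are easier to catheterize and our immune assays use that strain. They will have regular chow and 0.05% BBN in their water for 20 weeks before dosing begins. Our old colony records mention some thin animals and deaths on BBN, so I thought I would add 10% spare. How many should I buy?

Change the model before ordering, because these females will mostly develop cancer of the renal pelvis or ureter, which bladder instillation will not reliably reach. Expect upper tract urothelial carcinoma in almost 90% of evaluable mice at 17–20 weeks and bladder cancer in only 15–20%. Invasive upper tract tumors are also the best guess for your earlier deaths, and bladder histology would have missed them.

Your order equals mice needed divided by the product of survival and bladder tumor frequency. Allowing for a third to die before dosing, that is 24 ÷ (2/3 × 0.15 to 0.20), or 180–240 animals, and many eligible mice would probably have upstream cancer too.

For bladder cancer, use C57BL/6 males and discuss delivery with your veterinarian, as they are hard to catheterize. If BALB/c females are essential, redesign around upper tract disease, finish near week 17, and watch for weight loss, hunching, and hematuria from month one.

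These figures come from a single institution, so pilot your own supplier and chow. Track drinking and section both renal pelves, entire ureters, and bladder from every animal, including any found dead. Then keep that feed, since switching can change the tumor site.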